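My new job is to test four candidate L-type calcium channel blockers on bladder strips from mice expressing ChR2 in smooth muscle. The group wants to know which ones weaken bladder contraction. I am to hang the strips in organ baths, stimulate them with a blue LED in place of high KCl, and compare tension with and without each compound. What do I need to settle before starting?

Light intensity matters most. I would naturally drive the strips as hard as possible, but in ChR2 mouse aorta, several mW/mm² gives nearly full contraction with L-type channels blocked, so a good drug can seem useless. Block is complete there below about 0.1 mW/mm². That figure belongs to aorta from one line, so I need to check bladder for myself.

First I'll confirm that 1 µM nifedipine nearly abolishes KCl contraction. Then I'll give matched strips, with and without nifedipine, seven-minute exposures from about 0.02 to 7 mW/mm², measuring 470 nm light at the tissue and crowding my points below 0.2. From the plateau tensions, I'll calculate the blocked fraction as 1 − T(nifedipine)/T(control). My ceiling will be the highest intensity giving at least 95% block. To work above 0.1, I'll also need stable intracellular pH, since minutes of such light alkalinize isolated aortic cells.

I'll check that the compounds tolerate blue light and confirm hits with calcium current recordings. The four candidates will run under my measured ceiling, beside nifedipine, even if that costs force.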